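Dear student,

A microbiologist who sees mRNA rise without its protein naturally assumes that translation is restrained. Yet after only two doublings, control bacteria may still hold protein made in their overnight culture, hiding a real increase.

Similarly, cells raised on abundant glucose can show almost no oxidation of the protein p53 by peroxide, even when treated in plain buffer. Earlier feeding probably sustains their repair systems. Both assays partly report what came before them. Now consider your plan.

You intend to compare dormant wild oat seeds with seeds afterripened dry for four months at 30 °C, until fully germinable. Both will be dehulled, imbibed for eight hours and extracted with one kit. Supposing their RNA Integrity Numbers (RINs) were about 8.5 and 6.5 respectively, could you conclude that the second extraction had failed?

Your groups also share a short test after different pasts. Storage corresponds to the overnight culture or the glucose, and imbibition to the buffer that resets too little. You could end up blaming your hands for something already in the seeds.

In red rice, similar storage lowers RIN by about two units despite full germination, probably partly through RNA damage, and early imbibition doesn't restore it. For oats this is only a suspicion. You cannot equalise the histories, since storage is your treatment, so pilot both groups side by side. If dormant RNA stays intact and afterripened replicates are consistently lower, treat the gap as confounded with dormancy, and arrange one library method that tolerates values near 6.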